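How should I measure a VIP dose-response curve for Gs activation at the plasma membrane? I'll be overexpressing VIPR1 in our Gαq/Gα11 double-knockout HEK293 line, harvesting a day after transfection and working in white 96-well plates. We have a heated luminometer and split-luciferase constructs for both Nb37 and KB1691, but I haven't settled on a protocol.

Best answer: Whenever one indicator stands for one activity, ask whether something else in the sample can produce the same signal and swell the total. Stool DNA, for instance, can suggest a bile acid pathway that is barely there, probably because other bacteria supply similar genes.

That kind of error needs a second source to be present. In ordinary HEK293 cells it is, since VIPR1 also activates Gq/11 and both sensors report that activity, which is why people add the inhibitor YM-254890. Your line has neither Gαq nor Gα11, so the inhibitor would have nothing to remove.

Run the standard assay without it. KB1691 suits your question because it reports GTP-bound Gα. Incubate the cells with 5 µM coelenterazine-h, record a five-minute baseline, add your VIP series or vehicle, and read for 30 minutes. Normalise to baseline, subtract vehicle, and fit the result as Gs activation.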